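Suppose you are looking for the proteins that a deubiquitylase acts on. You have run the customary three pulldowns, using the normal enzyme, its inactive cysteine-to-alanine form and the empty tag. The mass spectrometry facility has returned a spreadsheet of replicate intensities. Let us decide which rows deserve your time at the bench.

Give the normal enzyme its own search. Compare it with the empty tag, do likewise for the inactive form, and pool the significant hits. Proteins found only with the normal enzyme stay in as possible substrates. Why? The inactive form may be stoppered by free ubiquitin, so insisting on stronger binding to it can throw away just what you came for. That explanation is unproven, and other deubiquitylase mutants trap well. Blot your mutant pulldown for free ubiquitin to see whether it is suspect, and test candidates for deubiquitylation directly.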